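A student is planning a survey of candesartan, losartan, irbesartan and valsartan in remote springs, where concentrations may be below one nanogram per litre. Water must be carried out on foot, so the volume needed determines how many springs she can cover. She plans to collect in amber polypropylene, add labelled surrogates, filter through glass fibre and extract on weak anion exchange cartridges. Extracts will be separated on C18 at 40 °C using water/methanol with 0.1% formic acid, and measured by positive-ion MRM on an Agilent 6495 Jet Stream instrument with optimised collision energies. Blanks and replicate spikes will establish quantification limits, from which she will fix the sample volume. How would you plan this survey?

The load she must carry depends on how much analyte gives a usable peak, so I would start there. At 0.1 ng/L, 250 mL contains 25 pg. Concentrating to 250 µL and injecting 10 µL delivers roughly 1 pg before losses. That is plausibly quantifiable on this instrument, but the weakest responder sets the volume. Ten kilograms of water is forty such samples or ten one-litre samples, so even a modest sensitivity gain matters.

Could the cartridges saturate? A typical bed has roughly 0.1 milliequivalents of exchange capacity, while 250 mL of hard spring water can contain about one milliequivalent of anions. However, the usual polymeric sorbents also hold sartans hydrophobically, so this need not cause breakthrough. Losses to bottles and filters should be modest for these largely anionic compounds, and the surrogates track losses after spiking. Her blanks and spikes should expose contamination or poor recovery, so I would keep the extraction.

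What those checks cannot reveal is signal she could have had. Collision energies govern fragmentation, but only a fraction of the injected molecules become ions in the first place. Formic acid at 0.1% is roughly 26 mM and should protonate sartans adequately, yet electrospray yield also depends on droplet chemistry. Submillimolar ammonium fluoride can improve response for some compounds, even in positive mode. I cannot predict the gain for these four, but a threefold improvement could cut the volume to about a third, provided blanks do not set the limit. Finding out costs about a day, against many days of carrying water.

I would make one addition before fixing the volume: compare formic acid with roughly 0.5 mM ammonium fluoride in spiked spring-water extract, keeping whichever gives the weakest analyte better signal-to-noise with acceptable peaks. She should then establish limits as planned. I am fairly confident the method is sound, and less sure the comparison will lighten her load.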